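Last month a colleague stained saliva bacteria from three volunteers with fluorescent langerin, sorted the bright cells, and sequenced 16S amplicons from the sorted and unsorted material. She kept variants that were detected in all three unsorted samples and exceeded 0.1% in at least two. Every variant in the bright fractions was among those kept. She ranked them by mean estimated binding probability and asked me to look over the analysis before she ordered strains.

Sorting can lift a rare binder above the sequencing detection limit. When that happens, a taxon recurs in positive fractions while missing from the inputs, and it deserves a pure-culture test without a score, even if it resembles a contaminant. Here, however, every sorted variant was well measured in the inputs and passed her filter, so no such candidate was lost. Her ranking is the right basis for choosing strains. I told her to order the leading ones and confirm that mannan and EGTA each block their staining.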